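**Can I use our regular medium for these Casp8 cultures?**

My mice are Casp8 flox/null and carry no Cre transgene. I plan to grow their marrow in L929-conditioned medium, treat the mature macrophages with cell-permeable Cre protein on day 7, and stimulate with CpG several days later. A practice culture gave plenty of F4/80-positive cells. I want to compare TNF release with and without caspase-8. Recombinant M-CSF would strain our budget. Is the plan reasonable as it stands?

**Best answer**

Yes, keep your mice and your medium.

The setup to be wary of is Casp8 flox/null with LysM-Cre, where deletion occurs while the cells develop. A single excision may remove caspase-8 from progenitors that still depend on it, leaving a culture of escapers. In that case, try flox/flox LysM-Cre donors with 100 ng/mL recombinant M-CSF and no necroptosis blockade. That explanation has not been tested directly, and experience differs among labs, so anyone using the combination should check yield and deletion.

Your cells first meet Cre on day 7. They keep a working allele throughout differentiation, so there are no deleted progenitors to select against. Having only one copy to excise is an advantage for you.

Differentiate as planned, then split the culture into Cre and vehicle wells. Include Cre-treated cells without a floxed allele to control for the treatment itself. Confirm excision by PCR and protein loss by immunoblot before adding CpG. Measure LDH alongside TNF, because mature macrophages can also die more readily without caspase-8.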